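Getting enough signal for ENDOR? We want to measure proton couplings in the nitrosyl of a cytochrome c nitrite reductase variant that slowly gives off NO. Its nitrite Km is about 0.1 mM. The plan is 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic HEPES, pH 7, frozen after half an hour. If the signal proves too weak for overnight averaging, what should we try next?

Best answer: Many would suggest more nitrite, but at twenty times Km you are already nearly saturated. Consider instead that your target falls apart reversibly, and you maintain it with a reagent that soon runs out. In that arrangement the reagent gets spent on repeated cycles, and the target never builds up fully.

Here the enzyme burns through the dye while letting NO go. Expect only a third to a half of the available signal, which costs you four to nine times as much averaging.

Reverse the leak by flooding the reduced sample with NO. After your half hour, add 30 equivalents of DEANO (1.8 mM), an NO donor, from a 20 mM anaerobic stock at pH 11 or above. Cap it and wait 60 minutes more before freezing, as variants can be slow to fill. Intensity should double or triple. Before starting ENDOR, compare its ordinary EPR spectrum with that of a portion frozen before donor, to confirm that the line shape has changed little.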